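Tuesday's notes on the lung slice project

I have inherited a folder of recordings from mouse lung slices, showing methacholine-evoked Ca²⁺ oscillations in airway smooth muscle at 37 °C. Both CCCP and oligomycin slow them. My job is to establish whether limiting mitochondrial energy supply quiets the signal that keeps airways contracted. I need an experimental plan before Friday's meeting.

It is tempting to say that two drugs affecting ATP give one answer. But oligomycin also backs electrons up in the respiratory chain, encouraging reactive oxygen species (ROS). Those can suppress oscillations driven by IP₃ receptors, so I could be looking at two mechanisms with one appearance.

The deciding experiment is antioxidant rescue. I will record slices before and after vehicle, oligomycin (1 µM, 20 minutes) or CCCP (1 µM), running each with and without MitoTEMPO (10 µM). Parallel slices will get probes for total ROS and superoxide, since I could overlook an increase with superoxide alone. Pyocyanin and N-acetylcysteine will be my positive and negative controls.

For analysis, I will divide each cell's F/F₀ by a fitted asymmetric least squares baseline, then measure spike height and rate. I will track the slow plateau too, because its preservation would argue against diminished entry. Each mouse gives one value of 1 − after/before per condition. I will test antioxidant against no antioxidant directly, with Welch's test if the groups are unpaired.

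I also need TMRE to check that depolarization occurs only with CCCP. If the uncaging lamp is free, I will see whether IP₃-evoked release withstands oligomycin and disappears on adding CCCP.

Selective rescue of oligomycin would implicate ROS and leave depolarization as CCCP's likely route. Rescue of both would suggest a common oxidative cause. Any leftover inhibition means checking that the antioxidant worked, then assaying ATP. Should oligomycin do nothing on repetition, I will combine the drugs to test whether CCCP drains ATP through synthase reversal.

I cannot assume the outcome. The idea rests on modest evidence from arteries at room temperature, and labs have not all agreed. ATP really could be limiting in warm airways, so I have to find out in these slices.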